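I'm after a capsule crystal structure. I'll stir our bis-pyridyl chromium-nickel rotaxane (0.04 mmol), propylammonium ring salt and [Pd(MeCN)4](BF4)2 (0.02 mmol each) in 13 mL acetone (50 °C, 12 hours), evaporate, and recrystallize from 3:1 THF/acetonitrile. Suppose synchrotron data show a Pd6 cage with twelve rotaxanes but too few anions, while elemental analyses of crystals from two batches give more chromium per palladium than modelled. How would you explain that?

Six Pd(II) centres and twelve neutral rotaxanes make a 12+ cage. Per cage, the mixture supplies twelve tetrafluoroborates and six additional rings. Assuming the usual Cr7Ni composition, each added ring is a monoanion that can part from its unstoppered propylammonium and serve as a counterion.

The cage alone contains 84 chromiums, giving Cr/Pd = 14. Each extra ring adds about 1.2, so six give 21. Disordered tetrafluoroborate could explain missing anions, but not extra chromium.

Crystallization could select a cage that is minor in solution, but that cannot explain this discrepancy, because both measurements concern the crystals. Adhering ring salt or free rotaxane could raise chromium, although a ratio near 21 would require roughly a third of the sample to be contaminant, which is unlikely in two batches of clean crystals.

The likeliest explanation is that anionic chromium-nickel rings co-crystallize as counterions, too disordered to locate by diffraction, while the cage model itself stands. The formula would be [Pd6(rotaxane)12](ring)n(BF4)(12−n), with n = 6(Cr/Pd − 14)/7 from the molar ratio. The feed supports about six rings per cage at full recovery, though a partial crop could contain more. Check n against void volume, masked electron count, and boron and nitrogen analyses, which help distinguish ring anions from included intact salt.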